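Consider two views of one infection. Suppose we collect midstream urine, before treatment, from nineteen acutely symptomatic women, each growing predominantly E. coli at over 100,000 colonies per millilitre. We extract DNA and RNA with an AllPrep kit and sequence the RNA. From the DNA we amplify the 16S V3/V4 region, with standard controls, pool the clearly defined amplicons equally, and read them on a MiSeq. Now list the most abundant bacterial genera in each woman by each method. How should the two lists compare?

The lists should agree at the top, with Escherichia leading both in all or nearly all of the women. Our 16S analysis may label it Escherichia/Shigella, since this region cannot separate the two.

We might wonder whether bacterial DNA in the kit could put false genera among the leaders. For that to happen, our samples would need to contain about as little template as the reagents do. Here each millilitre holds over 100,000 culturable E. coli, each with seven 16S genes per genome, against a rough background of hundreds to thousands of copies per extraction. Contaminants should therefore remain among the trace reads, where our controls help to identify them.

Below first place, we should expect looser agreement. Midstream urine can pick up Lactobacillus, Gardnerella and other urogenital genera, and their order may shift because amplicons reflect gene copy number and primer matching, while RNA also reflects activity. The infecting E. coli is both numerous and active, so we see it dominate either way.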